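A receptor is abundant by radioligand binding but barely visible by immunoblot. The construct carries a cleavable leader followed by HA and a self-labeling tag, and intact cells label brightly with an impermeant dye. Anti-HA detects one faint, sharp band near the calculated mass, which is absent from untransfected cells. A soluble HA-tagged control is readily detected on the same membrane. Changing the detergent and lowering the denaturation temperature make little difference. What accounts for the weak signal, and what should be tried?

My best bet is that anti-HA is missing the mature, glycosylated receptor, leaving only the sharp, immature ER form detectable. The mechanism is uncertain. HA is rich in tyrosines beside acidic residues, so an extracellular copy can be sulfated in the Golgi, impairing antibody binding. A cytosolic control escapes this. Another candidate is proteolysis that removes HA but spares the self-labeling tag.

First, label intact cells with the impermeant dye, scan the gel and membrane, then probe for HA. A strong, broad upper band lacking HA signal confirms an epitope problem, while fluorescence left in the gel indicates poor transfer.

For total receptor, blot against the self-labeling tag (anti-SNAP/CLIP for either of those) and sum both bands. Assign them with about 6 µM tunicamycin throughout expression, which should replace the upper band with a faster one. Alternatively, quantify surface receptor by in-gel fluorescence, or move HA to the cytoplasmic terminus.

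To test for sulfation, grow cells for 24 to 48 hours with 30 mM sodium chlorate in low-sulfate medium and look for recovery of HA signal.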